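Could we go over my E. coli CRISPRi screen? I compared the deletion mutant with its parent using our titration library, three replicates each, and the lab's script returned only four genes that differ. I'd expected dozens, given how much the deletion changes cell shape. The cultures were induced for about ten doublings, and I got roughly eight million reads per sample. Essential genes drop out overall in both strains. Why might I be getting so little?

I'd suspect the scoring first, though I haven't seen the script. In a titration library, weak guides usually do little in either strain and strong ones kill both, so interactions often show in only a few intermediate guides. A gene-level mean or median buries them. Plot mutant against parent fitness, guide by guide, for likely partners such as mreB, rodZ, mrdA and ftsZ. If the middle guides leave the diagonal, fit fitness against predicted guide activity and rank by area between the curves. Area can miss genes so sensitive that only their weakest guides separate the strains, so also compare fitted fitness at zero predicted activity, leaving that intercept free, and keep hits from either score that several guides support.

If the plots are just scattered, noise is probably costing you significance. Check replicate agreement for an outlier or swapped label, and look for widely spread non-targeting guides, which suggest a bottleneck. Eight million reads is ample for 20,000 guides but thin for 100,000. Resequence if counts are low, or repeat with 1,000 cells per guide at each transfer if it bottlenecked.

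If everything tilts off the diagonal, the strains probably completed different numbers of doublings or repress unequally. Centre on the controls and divide by each strain's own doublings, remembering that altered shape changes cells per OD unit.

If everything sits tightly on the diagonal, confirm the deletion in the screened pool and spot a few expected partners across inducer concentrations. Should those match too, four may be about right.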